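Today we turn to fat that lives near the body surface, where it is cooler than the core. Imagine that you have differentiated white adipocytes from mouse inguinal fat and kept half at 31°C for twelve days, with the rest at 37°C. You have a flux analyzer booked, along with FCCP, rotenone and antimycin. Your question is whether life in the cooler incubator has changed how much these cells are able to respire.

Most of you would measure everything at 37°C to be fair, and that choice can erase the difference you came to find. You would see basal respiration about two and a half times that of controls, because that increase appears at either assay temperature. But the higher FCCP maximum, visible at 31°C, can vanish. Warming seems to drive adapted cells close to their ceiling, and it speeds up the controls too. We don't know what sets that ceiling. You would be tempted to say that adaptation spent the reserve and built nothing.

So draw a two-by-two grid, with both cultures assayed side by side at 31°C and at 37°C. Equilibrate each plate at its assay temperature for about 90 minutes without CO2. Titrate FCCP in every condition, beginning at 1 µM. Subtract what remains after rotenone and antimycin, and divide by DNA content. Now compare the cultures within each assay temperature, and test whether their difference depends on that temperature. This picture rests on one laboratory's mouse cultures, so let your own grid tell you how much is hidden.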